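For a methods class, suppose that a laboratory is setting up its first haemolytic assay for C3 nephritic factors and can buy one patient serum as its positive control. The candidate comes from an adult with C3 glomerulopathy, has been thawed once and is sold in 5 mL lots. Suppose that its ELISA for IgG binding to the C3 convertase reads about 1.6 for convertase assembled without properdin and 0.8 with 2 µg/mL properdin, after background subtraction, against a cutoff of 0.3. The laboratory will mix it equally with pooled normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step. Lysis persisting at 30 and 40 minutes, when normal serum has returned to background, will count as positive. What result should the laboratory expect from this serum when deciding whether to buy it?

The obvious expectation is a clear positive, since both ELISA readings exceed the cutoff. However, the ELISA measures binding, whereas the haemolytic assay requires stabilisation of convertases formed in whole serum.

One thaw is unlikely to matter, because IgG tolerates it well. The patient's C3 may be depleted, but the normal serum replenishes it. C5 blockade acts downstream of the C3 convertase and is bypassed in the second step. Mixing halves the antibody concentration, which a potent nephritic factor should withstand.

The normal serum also supplies properdin, and that is harder to dismiss. Properdin stabilises the convertase, so it should preserve or increase the target available in the ELISA. Instead, the signal falls from 1.6 to 0.8. This suggests that properdin competes with the antibody or alters its epitope, although interference peculiar to the plate remains possible.

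The residual 0.8 offers limited reassurance, because it was measured at only 2 µg/mL. Normal serum contains roughly 5 to 25 µg/mL, so its half of the mixture alone supplies 5/2 = 2.5 to 25/2 = 12.5 µg/mL, before any assay dilution and with the patient's properdin still to be added. Dilution could lower that exposure, but would dilute the antibody too. Properdin also accumulates on C3b-coated erythrocytes, so the convertases there may be poor targets for this IgG. Any that the antibody fails to stabilise will decay on the normal schedule.

The laboratory should therefore expect a weak or negative result, with lysis at or near background at 30 and 40 minutes, even though the serum may contain a real nephritic factor. Confidence is moderate, since competition is inferred from two readings. It should not buy the 5 mL lot on this evidence, unless a trial aliquot first gives clearly persistent lysis in this exact assay.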